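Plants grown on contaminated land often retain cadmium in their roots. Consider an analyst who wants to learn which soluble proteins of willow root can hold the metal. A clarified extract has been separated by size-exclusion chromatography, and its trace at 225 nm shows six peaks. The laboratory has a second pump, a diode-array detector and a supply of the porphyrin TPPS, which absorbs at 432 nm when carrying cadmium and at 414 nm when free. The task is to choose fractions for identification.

A protein that takes cadmium from the dye ought to produce a signal at 414 nm. In plain buffer, however, proteins can also bind the liberated dye, probably through its sulfonate groups, and move its absorbance to longer wavelengths. With only 18 nm between the bands, released dye can pass for the original complex, and a true binder goes unseen. Loading more extract is likely to worsen the masking. The essential precaution is to include SDS, which suppresses the dye–protein interaction.

First, combine 50 mM HEPES–NaOH at pH 8.0, 2 µM TPPS and 6 µM cadmium sulfate. After the 432 nm band develops, add SDS to 0.1%.

Second, scan cadmium-free dye with and without root protein, each with and without SDS. Starting from 0.1%, choose the lowest detergent concentration that holds the peak at 414 nm at the highest protein load.

Third, run a protein-free blank, a nonbinder such as 0.1 mg/mL lysozyme, and a mixture containing both extract and EDTA. That mixture must show the 414 nm peak. EDTA by itself cannot expose masking.

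Fourth, run the column without detergent and pump the reagent into its outflow, following protein at 225 nm and released dye at 414 nm. Merging dilutes the SDS and may alter the pH, so verify dye recovery and complex stability at the actual flow ratio.

Finally, collect the responding fractions in a separate run without reagent. Retest purified candidates at about 0.05 mg/mL, scanning from 400 to 450 nm for a gain at 414 nm and a loss at 432 nm.

The recipe has been tried on few materials, so these checks matter for roots. It is qualitative, and proteins have not been shown to stay folded in it. Weak, slow or detergent-sensitive binders may escape notice, and surplus cadmium can fill scarce sites without freeing dye. Confirm hits and important negatives without dye or detergent, for example by isothermal titration calorimetry.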